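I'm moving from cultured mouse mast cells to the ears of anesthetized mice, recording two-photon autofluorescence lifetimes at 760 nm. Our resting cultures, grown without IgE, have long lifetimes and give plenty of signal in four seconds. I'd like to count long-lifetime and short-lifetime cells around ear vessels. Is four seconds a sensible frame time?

**Best answer:** Your cultures cannot tell you. In living human dermis their brightness order reverses, with short-lifetime cells about 2.5 to 2.7 times brighter, so long-lifetime cells are easily overlooked. Mice may differ, so measure both groups in the ear at equal depth and fixed, safe power.

From a four-second pilot, calculate frame time = 4 seconds × required photons / the dimmer group's binned photons. Set your detection cutoff for that group too. Then revisit some fields with longer frames and a lower cutoff. If the long-lifetime proportion climbs, you were undercounting.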